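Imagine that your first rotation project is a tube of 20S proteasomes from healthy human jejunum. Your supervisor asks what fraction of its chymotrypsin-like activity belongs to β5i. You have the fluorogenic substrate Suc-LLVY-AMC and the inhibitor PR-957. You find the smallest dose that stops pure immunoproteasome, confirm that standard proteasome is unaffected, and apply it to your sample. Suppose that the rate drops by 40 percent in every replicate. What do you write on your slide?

You can write "at least 40 percent." Your controls represent two kinds of proteasome, but small bowel has others. The double intermediate contains β1i, β2 and β5i, and responds much like immunoproteasome. The single intermediate contains β1, β2 and β5i, and it needs more inhibitor. If it supplies 30 percent of your activity and you block only half of that, the true answer is 55 percent. You have credited fifteen points to β5, and every replicate repeats the mistake.

So calibrate on the β5i subtype that is hardest to inhibit. Get all four references, above all the single intermediate. You can purify it from standard-proteasome cells that strongly overexpress β5i, checking by immunoblot or mass spectrometry that β5 has been completely replaced.

Now titrate everything, including your sample, from about 10 nanomolar to 10 micromolar. Keep enzyme concentration and pre-incubation the same, and calculate inhibition as I = 1 − treated rate/vehicle rate.

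Why not simply add lots of inhibitor? Because you would start blocking β5. You want the dose that fully stops the single intermediate and spares standard proteasome. Try 1 micromolar for 30 minutes at 37°C, but follow your curves. If there is no clean window, take the dose where those two curves lie furthest apart.

Then, assuming activities add, compute f = (I_sample − I_standard)/(I_reference − I_standard). Do it twice. Immunoproteasome as the reference gives your lower estimate, and single intermediate gives your upper one.

If you cannot obtain the single intermediate, use the highest dose that spares standard proteasome and report a lower bound. Watch for sample activity that keeps falling after immunoproteasome is finished and before standard proteasome responds, because that hints at intermediates.

Finally, this rests on limited evidence from engineered cells and has not been validated in tissue. Immunodeplete β5i and see whether the resistant activity falls. Until you have, say that it could come from both standard and single intermediate particles. And label your slide as a share of activity, because you have not counted particles.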